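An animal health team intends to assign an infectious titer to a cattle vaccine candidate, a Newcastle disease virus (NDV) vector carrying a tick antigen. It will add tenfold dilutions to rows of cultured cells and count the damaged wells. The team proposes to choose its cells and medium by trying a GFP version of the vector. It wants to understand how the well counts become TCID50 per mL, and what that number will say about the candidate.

A hasty result would treat the titer as a property of the vial alone, although it also depends on how well the culture reveals that construct.

1. Let the stock hold C potentially infectious particles per mL. A well given volume v at dilution fraction f receives Cvf on average.

2. Let q be the chance that a particle starts an infection that ends in recognizable damage. In a simple model with independent particles, the fraction of positive wells is p = 1 − exp(−qCvf).

3. Half the wells are positive when qCvf = ln 2. The measured titer, 1/(vf) at that dilution, is therefore qC/ln 2. Halving q halves the titer, however many wells are counted.

4. A reporter trial tests only the reporter's q. GFP-expressing NDV gives similar day 7 titers on HEK293 in DMEM and Vero in VP-SFM, yet spike-expressing LaSota reads lower on the HEK293 setup. Either missed damage or poorer infection and spread could explain this. The tick insert is untested, so assume neither a gap nor agreement.

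5. For one stock measured in two setups, C cancels, and the ratio of titers is the ratio of q values. Any alternative assay must therefore be judged with the candidate itself, in triplicate against the default of Vero in VP-SFM.

6. To obtain the counts, seed 15,000 Vero cells per well in 100 µL VP-SFM with 4 mM GlutaMAX. Next day, replace with 100 µL diluted virus in medium with 1 µg/mL trypsin, keeping uninfected controls. Incubate at 37 °C in 5% CO2 and score on days 4 and 7.

7. Apply Spearman–Kärber. With 10^−x as the last fully positive dilution and S as the sum of positive fractions from that dilution onward, log10 TCID50/mL = x − 0.5 + S + 1. The final 1 converts from 0.1 mL.

The team should drop the GFP selection and assign the titer by running the tick construct on adherent Vero in VP-SFM.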